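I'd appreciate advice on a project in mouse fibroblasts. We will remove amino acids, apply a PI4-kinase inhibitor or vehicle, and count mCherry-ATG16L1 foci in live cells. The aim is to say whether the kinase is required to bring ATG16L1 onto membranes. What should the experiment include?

Separate membranes from cytosol in parallel dishes given the same treatment, and blot ATG16L1 in both fractions and the input. Diffuse fluorescence could conceal a bound pool. Fibroblasts need their own test, but in starved Arabidopsis roots treated with phenylarsine oxide, tagged early autophagy proteins lose foci while persisting in crude membrane pellets. Measure LC3 lipidation independently too.

A joint fall in foci and pellet signal, with input unchanged, means impaired recruitment or retention. If only the foci fall, describe both findings with the LC3 result and don't name the step.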